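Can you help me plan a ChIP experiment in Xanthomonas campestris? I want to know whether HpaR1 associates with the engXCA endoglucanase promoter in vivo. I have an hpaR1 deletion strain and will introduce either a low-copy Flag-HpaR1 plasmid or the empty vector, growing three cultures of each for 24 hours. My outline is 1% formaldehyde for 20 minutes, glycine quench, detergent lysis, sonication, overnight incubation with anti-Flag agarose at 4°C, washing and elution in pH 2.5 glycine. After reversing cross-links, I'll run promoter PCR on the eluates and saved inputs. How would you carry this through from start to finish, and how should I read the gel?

I'll start with what might run short. Roughly 50 mL at 10⁹ cells per mL supplies 5 × 10¹⁰ promoters, which is ample, and tens of microlitres of resin bind micrograms of tagged protein, probably enough for a low-copy regulator. The usual 125 mM glycine is less than the roughly 330 mM formaldehyde, so I'd quench and wash promptly. Washing also removes xanthan, which could otherwise increase carryover.

The step most likely to saturate is PCR. Even 0.01% background recovery leaves around 10⁵ copies in a fiftieth of the eluate, enough for a band in roughly 20–25 cycles. At 35 cycles, background and tenfold enrichment could look identical, so I'd stay below the plateau.

I'd first confirm Flag-HpaR1 expression and complementation. Then I'd fix matched cell numbers, quench, wash, lyse, sonicate to 200–500 bp, clear and save 1% as input. After overnight binding, I'd wash with low-salt, high-salt and LiCl buffers, elute for about five minutes and neutralise immediately with Tris. I'd reverse eluates and inputs overnight at 65°C, treat with RNase and proteinase K, and purify. Finally, I'd amplify a 150–200 bp promoter segment and a distant control locus at about 22, 25 and 28 cycles, alongside diluted inputs and water, or use qPCR.

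Both strains' inputs should give comparable bands. A clear promoter band from Flag-HpaR1 eluates, faint or absent with empty vector and without matching enrichment of the control locus, supports association in vivo. Equal strong bands call for fewer cycles, while blank eluates call for checking protein recovery.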